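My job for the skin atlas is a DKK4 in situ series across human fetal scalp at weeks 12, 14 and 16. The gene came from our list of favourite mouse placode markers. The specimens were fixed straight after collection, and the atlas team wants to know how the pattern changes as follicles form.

I expect background at every age. Human placodes barely express DKK4 despite WNT activity, and even an RT-PCR band wouldn't promise staining. Three blank slides alone would tell me nothing, so I'll add SHH to identify placodes and confirm intact RNA. Since the evidence is slim, I also need to prove my probe works. I'll culture fresh human skin for about 20 hours with 250 ng/mL WNT3A plus 500 ng/mL RSPO2, expecting clear signal against a faint vehicle control. Only if that works will I label native blanks "below detection".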